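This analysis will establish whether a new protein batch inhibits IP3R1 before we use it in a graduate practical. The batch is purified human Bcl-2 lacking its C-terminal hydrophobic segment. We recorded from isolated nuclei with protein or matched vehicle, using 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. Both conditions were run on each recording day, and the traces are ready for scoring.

Removing a membrane anchor can cause a false negative when a protein depends on it in the assay being used. Purified Bcl-xL appears to have that dependence at IP3R1, so it calls for verified full-length material. Our protein, however, is purified Bcl-2, whose anchorless form itself inhibits this channel in nuclear patches. We are borrowing no assumption from a relative, and the standard analysis can proceed with this construct.

1. We will mask the treatment labels and apply the same seal quality and recording length criteria to every trace.
2. We will detect openings with a half-amplitude threshold and calculate open probability as the time-averaged number of open channels divided by the number of channels in the patch.
3. We will treat each nucleus as one replicate and estimate the difference between protein and vehicle, with a 95% confidence interval, accounting for recording day.

A clear reduction will qualify the batch for the practical. That conclusion will cover purified protein on isolated nuclei and will imply nothing about activity in intact cells.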